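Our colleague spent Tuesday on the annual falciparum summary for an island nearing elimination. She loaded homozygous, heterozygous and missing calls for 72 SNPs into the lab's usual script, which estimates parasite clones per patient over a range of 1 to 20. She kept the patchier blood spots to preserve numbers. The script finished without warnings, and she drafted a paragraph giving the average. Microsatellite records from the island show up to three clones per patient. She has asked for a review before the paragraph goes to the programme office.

Refit before sending this. In THE REAL McCOIL's categorical method, a generous upper bound at low transmission can give very high estimates to single-clone samples with no heterozygous calls, especially those with many missing or minor-allele calls. A few would inflate the average. Set maxCOI to 3, as the microsatellites support, and keep the starting value, M0, within it. The evidence is from simulations, so compare individual estimates across caps and starting values. Treat jumps in homozygous samples as artifacts, and raise the cap if samples reaching it have heterozygosity supporting more clones.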